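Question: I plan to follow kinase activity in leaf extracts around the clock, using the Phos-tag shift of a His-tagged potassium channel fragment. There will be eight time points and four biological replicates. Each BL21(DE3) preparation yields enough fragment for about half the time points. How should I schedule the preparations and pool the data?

Best answer: You're treating products of a routine strain as interchangeable blanks, but strains have activities of their own that get mistaken for results. Nominally identical fission yeast stocks can differ by an acquired antidote gene, which makes a spore-killing gene seem weak. If your preparations start with different amounts of phosphate, changing batch at dusk could manufacture a rhythm.

Such fragments can leave E. coli phosphorylated despite having no kinase domain, probably through host enzymes. So make all the protein first, pool it, and test for a phosphatase-sensitive slow band. If there is one, treat the pool with untagged alkaline phosphatase, repurify on Ni-NTA and recheck before aliquoting. Include time-zero reactions on every gel, and average only the increases over them.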